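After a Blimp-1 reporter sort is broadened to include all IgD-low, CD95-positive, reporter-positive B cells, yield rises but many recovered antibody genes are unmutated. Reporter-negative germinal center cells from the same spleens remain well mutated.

The broader gate is most likely admitting GL7-negative, reporter-dim cells. Early in a primary response these are mostly germline and probably extrafollicular, and they can outnumber the cells you want. The well-mutated reporter-negative cells argue against a general problem with the germinal centers or sequencing.

The possibilities, likeliest first, are:

1. Extrafollicular cells now dominate. Plot GL7 against the reporter within B220-positive, IgD-low, CD95-positive cells. Keep GL7-positive cells, collecting dim and bright separately, plus GL7-low or negative bright cells. Discard GL7-negative dim cells. Restoring a strict GL7 gate would lose mutated bright cells, since germinal center cells appear to shed GL7 as Blimp-1 rises.
2. Conventional B220-intermediate, CD138-positive plasma cells are included. These are bright but mostly unmutated around day 10, so exclude them using both markers. Some are background cells, often IgM, so add an antigen probe and compare with an unimmunized spleen.
3. Some are true early germinal center emigrants. Shared clones with mutated germinal center cells would be suggestive, although one founder can feed both pathways.

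The quickest check is to split the existing sequences by isotype and, if you have index data, by GL7, B220 and reporter intensity. Unmutated sequences concentrated in GL7-negative dim cells would implicate the gate. Otherwise, index sort one plate with the broad gate and choose the boundary from that. The pattern may differ with your reporter, antigen or timing, so sequence the fractions you plan to reject too.

If markers cannot separate them, harvest later, around days 14 to 21, or use S1pr2-CreERT2 fate mapping. Avoid simply discarding unmutated sequences, since that biases any selection analysis.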